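When you rock activated primary human CD4+ T cells for days to limit cell contact, surface CD25 and ICAM-1 can fall below static levels, even in 50 IU/mL IL-2. Attributing every difference between static and shaken cultures to lost contact could then overstate its role in any outcome that also depends on these markers.

A drop is a reasonable starting prediction, but its size is not established, nor is a wider loss of activation. One possible explanation is that motion disrupts clustering through ICAM-1 and LFA-1, reducing local IL-2 exchange. Another is plate format: moving cells from 24-well to 12-well plates for rocking spreads them over about twice the area, which might lower the markers without any motion.

Results differ between labs, so check your own system, whatever cells or shaker you use. In mixed CD4/CD8 CAR-T cells in perfused bioreactors, CD25 can be lower or higher than in static culture, although feeding, density and gas exchange change there along with motion.

Start with about three donors. Activate each donor's cells together, then split them into identical static and shaken plates at equal volume and density, with the same feeding. Add your usual static format if it differs. Confirm that shaking reduces clustering without reducing viability.

One workable schedule is to stain at the split, at about 48 hours and at your assay time. Record fluorescence intensity across all live cells as well as percent positive, because cells can dim while staying positive. For each donor and marker, calculate log2(shaken intensity / static intensity) in untreated cells, and use the mean and spread to choose final donor numbers.

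Comparing identically shaken treated and untreated cells remains valid for effects in shaken culture, and rocked CD4+ T cells still raise both markers in response to bacteria. To learn whether shaking changes a treatment's effect, calculate log2(treated / untreated) separately for static and shaken cultures and compare within donors. A plain static versus shaken comparison is also right when you want only the protocol's overall effect.

If neither motion nor format shifts either marker across your final donors, keep your usual comparison and report that both were stable. If only format matters, match the plates. If shaking shifts either marker up or down, report that outcomes may reflect agitation and cell state as well as contact. Before attributing any effect to lost contact, measure baseline CD25 and ICAM-1 in matched static and shaken cultures.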